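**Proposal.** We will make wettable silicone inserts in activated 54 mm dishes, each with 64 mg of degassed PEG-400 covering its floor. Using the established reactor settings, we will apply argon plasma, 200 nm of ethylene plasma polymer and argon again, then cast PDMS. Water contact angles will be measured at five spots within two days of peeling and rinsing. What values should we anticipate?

**Review.** Readers will think of hydrophobic recovery, but these surfaces wet strongly for at least a week, and you measure within two days.

I did pause over pouring silicone onto a delicate film with fluid underneath. That becomes a problem when the fluid is too deep, probably because the film's wrinkles hang clear of the dish and cannot prop it up. With more than about 50 μm of PEG, the skin is incomplete or lost, and the peeled face reads around 115°.

Your quantities rule this out. A mass of 64 mg at 1.123 g/cm³, spread over 22.9 cm², is about 25 μm deep. That is the middle of the 20–30 μm range that works for this liquid, dish and treatment. Anticipate angles of 0–20°, with droplets possibly soaking in, and proceed as written.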